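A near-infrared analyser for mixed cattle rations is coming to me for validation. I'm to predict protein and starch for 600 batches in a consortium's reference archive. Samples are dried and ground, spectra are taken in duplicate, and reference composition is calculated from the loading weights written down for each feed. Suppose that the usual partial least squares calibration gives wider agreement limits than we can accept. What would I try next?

Those reference values are reconstructed from a list of what went in. Anything calculated that way is only as sound as its worst line, and rare, enormous mistakes do more to a standard deviation than their number suggests.

If 200 kg of soybean meal were written as 2,000 kg, the calculated protein percentage would jump and the starch percentage would fall, while the spectrum would still show an ordinary ration. Because these are proportions, the analyser would seem low on one and high on the other. I'd be tempted by new preprocessing or a nonlinear model, and neither could recover a number that was never true. Whether the archive contains such slips is only a suspicion until I look.

So the loading records come next, and really they should come before the first score. With predictions out of sight, I'll tabulate the extremes in both calibration and test sets, flag loads beyond the mixer's capacity, compare each feed with its usual inclusion rate, and check the batch sums. I'll change a weight only on separate evidence, such as a scale printout, then recalculate every constituent. Unusual but real rations stay, and irreparable records are excluded and logged. My report will show the same predictions against the archive as issued and as corrected, with the number of batches changed or dropped.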